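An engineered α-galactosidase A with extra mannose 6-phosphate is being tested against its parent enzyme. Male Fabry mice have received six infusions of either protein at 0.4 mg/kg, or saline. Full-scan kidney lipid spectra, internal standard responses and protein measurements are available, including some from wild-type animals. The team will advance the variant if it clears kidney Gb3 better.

**1. Which quantity should decide whether the variant advances?**

Non-hydroxylated Gb3 should decide it. Extract signals for species bearing zero, one or two extra hydroxyls (15.9949 Da each), covering saturated and unsaturated C16–C26 chains. Classify them before looking at group differences, correct for internal standard and protein, and add within classes for each animal. Divide the variant's non-hydroxylated geometric mean by the parent's, and attach a confidence interval.

**2. Imagine 100 units of Gb3, half hydroxylated. If the variant leaves 3 non-hydroxylated units and the parent leaves 9, what would totals show?**

They would show 53 against 59, because the 50 hydroxylated units essentially survive treatment. A threefold difference shrinks to about 10%, which variation between animals could easily obscure.

**3. If the variant restores non-hydroxylated Gb3 to wild-type levels, is the kidney cleared?**

No, the hydroxylated substrate may all still be there. Present 100 × treated/saline for each of the three classes and their total. This also tests whether the resistance, for which evidence remains sparse, holds in these mice.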